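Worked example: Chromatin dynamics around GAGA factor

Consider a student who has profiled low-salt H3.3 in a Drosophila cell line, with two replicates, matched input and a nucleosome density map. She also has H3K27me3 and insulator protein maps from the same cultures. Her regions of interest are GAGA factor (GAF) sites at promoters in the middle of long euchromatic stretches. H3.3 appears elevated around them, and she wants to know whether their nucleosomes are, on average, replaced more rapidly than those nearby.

H3.3 is deposited outside replication as nucleosomes are replaced, so its abundance generally follows turnover. A known exception occurs at certain H3K27me3 boundaries, notably those bound by dCTCF, where H3.3 peaks although metabolic labeling falls below the neighboring level. The student's regions are GAF sites well inside euchromatin. At GAF sites the two measurements rise together, so the standard interpretation applies and she can work with the data she has.

First, she scales the libraries for sequencing depth and calculates H3.3 enrichment over input, keeping the replicates separate. Poorly mappable regions are excluded because they can create false troughs.

Second, she centers a window of a few kilobases on each GAF summit and orients it by the direction of transcription. Consistent alignment prevents features on one side of a promoter from being averaged with those on the other.

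Third, she plots the mean profile and a heat map of all sites. The heat map reveals whether the average represents the set or is driven by a few very strong promoters.

Fourth, she places nucleosome density alongside H3.3. GAF sites tend to be depleted of nucleosomes, so a narrow central gap in H3.3 may simply mean that little histone is present. The informative signal comes from the nucleosomes on either side.

Fifth, she compares enrichment over those nucleosomes with enrichment farther out, using the same intervals at every site. Resampling the sites gives a confidence interval for the mean difference, and the two replicates show whether that difference is reproducible.

If the enrichment holds, she can report that H3.3 is elevated around these GAF sites, consistent with faster nucleosome turnover than in the surrounding chromatin. The statement concerns the group and gives a direction. A replacement time in minutes would require a kinetic experiment, but her question does not call for one.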